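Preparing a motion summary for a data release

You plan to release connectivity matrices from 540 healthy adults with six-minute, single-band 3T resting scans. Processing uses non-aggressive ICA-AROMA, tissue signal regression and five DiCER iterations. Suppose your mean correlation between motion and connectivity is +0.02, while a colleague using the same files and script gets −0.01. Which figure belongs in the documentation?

Cause: Neither figure alone describes the pipeline. ICA-AROMA settles on different components from different random starts, and in these scans the differences reach cohort-level QC-FC, the correlation you are summarising. They also change its distance dependence and behavioural prediction accuracy. DiCER widens the spread, and five iterations can flip the sign of mean QC-FC without any scripting error. Sharing a seed only reproduces one decomposition, and a large cohort does not remove the variation.

Action: Use one set of preprocessed images and one exclusion list. Run ICA-AROMA about ten times with different starts, allowing roughly tenfold computation. Keep the runs separate through tissue regression, DiCER, filtering and connectivity estimation. Repeating only the last steps would miss the variation that enters at ICA.

For each run, correlate every edge with participants' mean framewise displacement, then compute the average across edges and the relationship with inter-regional distance. In the release documentation, replace the single figure with the mean, minimum and maximum of both measures across runs.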